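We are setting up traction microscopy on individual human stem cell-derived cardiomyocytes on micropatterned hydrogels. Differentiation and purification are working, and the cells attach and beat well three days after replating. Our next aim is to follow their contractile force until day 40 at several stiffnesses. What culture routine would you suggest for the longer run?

Most people first restore glucose after purification, and bigger, more forceful cells at day 20 seem to justify it. Those cells, however, tend to deteriorate and die earlier, especially on stiffer gels. Instead, use the purification medium continuously, without a glucose break. Combine glucose-free RPMI 1640, glutamine, B27 containing insulin and 4 mM sodium DL-lactate, and replace it every second day until day 40. At replating, add 5 µM Y-27632 and 5% KnockOut Serum Replacement for 24 hours. Findings vary among labs, so test both media to day 40 at every stiffness.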